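When does an equal result hide unequal performance?

A Borrelia mutant that colonises ordinary mice poorly can match its parent in immunodeficient mice, probably because both bacteria approach the greatest burden the host supports. A smaller dose exposes the defect in those mice too.

Variants of APC, a protein that promotes the tagging of β-catenin for destruction, look alike in a tube where the other components already do much of the job. Slowing one enzyme separates them. Both tests are too generous to discriminate.

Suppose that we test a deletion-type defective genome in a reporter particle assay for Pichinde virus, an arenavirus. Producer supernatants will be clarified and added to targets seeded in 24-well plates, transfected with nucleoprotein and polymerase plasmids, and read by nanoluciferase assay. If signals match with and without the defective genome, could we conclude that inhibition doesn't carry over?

Added replication proteins make this test generous too, like the defenceless host or fully active enzymes, so a weakened input might give full output and a false negative. In the related Tacaribe system, these helpers largely hide interference, probably by easing competition. For Pichinde that is only a suspicion, to be checked as follows.

1. Split each supernatant between untransfected and helper-transfected targets.
2. Make untransfected targets primary, provided that their control signal clearly exceeds no-polymerase background and drops with dilution.
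3. Normalise within each set. Inhibition seen only without helpers indicates masking.
4. If helpers are indispensable, scale them to well area, titrate them, and repeat the dilution test before accepting a negative.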